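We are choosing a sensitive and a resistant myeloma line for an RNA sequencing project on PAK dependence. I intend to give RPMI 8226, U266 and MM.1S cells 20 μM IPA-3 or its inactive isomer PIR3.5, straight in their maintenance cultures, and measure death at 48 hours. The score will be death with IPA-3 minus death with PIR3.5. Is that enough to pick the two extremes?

That score could select the wrong pair. In certain lines PIR3.5 is much more lethal than IPA-3, so a line could land at the resistant end simply because the control poisons it. This is known from limited work in leukemia cells, and you will need to check your own panel.

1. Seed every line at one density. Give each vehicle, IPA-3 or PIR3.5, using 5, 10 and 20 μM of each compound for 48 hours.
2. Plot the arms separately. Wherever PIR3.5 causes substantial death, report it and abandon it as a baseline. Its toxicity is no evidence that IPA-3 acts off-target.
3. Take unstained aliquots one hour after dosing and record IPA-3's own fluorescence on a cytometer (excitation 405 nm, emission 450 nm). Relative concentration is the rise in mean signal over untreated cells, divided by the cube of cell diameter. A surviving line may just hold less drug.
4. Before sequencing, confirm your pair with an unrelated PAK inhibitor and genetic depletion, verifying that phospho-PAK falls as far as it does with IPA-3.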